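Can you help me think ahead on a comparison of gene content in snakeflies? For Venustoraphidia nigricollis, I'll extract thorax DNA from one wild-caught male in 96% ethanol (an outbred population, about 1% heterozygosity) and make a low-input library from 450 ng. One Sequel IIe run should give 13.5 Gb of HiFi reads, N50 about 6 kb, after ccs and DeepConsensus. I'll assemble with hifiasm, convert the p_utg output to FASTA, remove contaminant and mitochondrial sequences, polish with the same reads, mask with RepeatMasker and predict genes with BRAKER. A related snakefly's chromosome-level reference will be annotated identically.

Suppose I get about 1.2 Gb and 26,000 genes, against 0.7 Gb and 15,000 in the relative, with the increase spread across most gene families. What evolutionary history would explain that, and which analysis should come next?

Most likely no evolutionary history is needed, because you would be counting both parental copies of much of the genome. The next step is to fix the assembly.

Hifiasm's p_utg output contains unitigs, which keep the two haplotypes separate wherever they differ. At 1% heterozygosity, a 6 kb read spans roughly 60 differences, so much of the genome will appear twice. Contaminant removal, polishing and masking won't merge those copies, and BRAKER will annotate alleles as separate genes. That fits both length and gene count rising about 1.7-fold across most families, mimicking a whole-genome duplication.

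Use the p_ctg output, run purge_dups and reannotate. To confirm the cause, estimate genome size from read k-mers and compare duplicated BUSCOs before and after. For a 0.7 Gb genome, expect roughly 19-fold depth on collapsed autosomal sequence and 10-fold on separated haplotypes, as well as on the male's X. The totals should fall towards the relative's, and only expansions that survive merit a gene family analysis.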